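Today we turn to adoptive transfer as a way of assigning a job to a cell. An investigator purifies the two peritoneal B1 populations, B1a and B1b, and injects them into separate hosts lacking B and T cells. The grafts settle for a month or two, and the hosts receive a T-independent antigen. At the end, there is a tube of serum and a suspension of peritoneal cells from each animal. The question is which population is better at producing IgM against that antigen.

It is tempting to average the titers by what was injected. But the two grafts need not be equally stable. B1b hosts tend to remain mostly B1b, whereas B1a hosts can finish with both populations. B1a cells then get credit for work they may not have done, and a denominator of total B cells cannot repair that, because it lumps the populations together.

So first, keep each serum matched to its lavage, and count the living cells. Second, find the B1 cells without consulting CD5. They are positive for CD19 and CD43, high for IgM, low for IgD and negative for CD23. Now draw the CD5 boundary, guided by a staining control and unmanipulated wild-type cells.

Third, and above all, work out two numbers for every animal. Each is the live lavage count times that subset's fraction of live cells. Display them by transfer group. If the phenotypes held, the simple comparison stands.

Fourth, measure specific IgM, along with total IgM to show that the graft functions. Fifth, draw one scatterplot of specific IgM against B1a number and another against B1b number. Mark the groups, calculate Spearman coefficients, and look inside each group, because pooling can manufacture a correlation. Antibody that follows B1b number in both groups implicates CD5-negative cells, although an equally good fit to total B1 number points to engraftment.

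Sixth, given ample animals and counts that are not tightly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and weigh b against c. Otherwise, just describe the plots.

Remember that activated cells travel to the spleen and may turn down CD5, so enumerate antibody-secreting cells there and phenotype some unimmunized hosts. Tracing ancestry takes congenic or allotype-marked donors.

Finally, the evidence is narrow, and laboratories have not all found the same thing. Test for the shift with your own antigen and timing.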